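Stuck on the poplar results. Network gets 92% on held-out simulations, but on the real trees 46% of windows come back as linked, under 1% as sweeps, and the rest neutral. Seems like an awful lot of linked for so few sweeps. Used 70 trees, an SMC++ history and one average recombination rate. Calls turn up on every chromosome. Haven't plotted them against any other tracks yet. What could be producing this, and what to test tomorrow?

My best bet is that the simulations lack background selection and recombination variation, so ordinary regions of low diversity get labelled linked. The 92% only measures performance under the simulated model. With 11 subwindows, you'd expect roughly ten linked calls per isolated sweep.

Tomorrow, plot the calls against recombination rate, gene density and callable fraction, then work through these causes:

1. If calls follow low recombination or high gene density, retrain with a range of recombination and mutation rates, adding background selection in SLiM to every class.
2. If calls are spread evenly, suspect demography, since SMC++ ignores structure and introgression. Check PCA and kinship for hybrids and clones, and compare diversity, the frequency spectrum and LD decay far from genes with your neutral simulations. Refit and train across several plausible histories.
3. If calls follow repeats or poor coverage, missing sites are probably being read as lost diversity. Apply the same mask to real and simulated data.

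For a quick direct test, give the existing network a few hundred neutral simulations at a tenth of your recombination rate. A jump in linked calls would show that recombination alone can fool it.

If the excess survives retraining, try simulated partial sweeps too. They can resemble the flanks of completed sweeps and get called linked, though not by every network. If yours does this, add partial hard and soft classes, each with a linked class. Otherwise, rank sweep probabilities within recombination bins and keep candidates supported by SweepFinder2 or H12.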